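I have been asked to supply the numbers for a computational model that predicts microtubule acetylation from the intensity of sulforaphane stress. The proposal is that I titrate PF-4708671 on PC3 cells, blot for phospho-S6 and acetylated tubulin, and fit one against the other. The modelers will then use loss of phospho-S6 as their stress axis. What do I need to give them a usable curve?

My slope could have the wrong sign. Phospho-S6 falls both in unstressed PC3 cells given this inhibitor and in mouse fibroblasts given sulforaphane. But the former lose tubulin acetylation and gain S6K1 Thr389 phosphorylation, while the latter do the opposite. I can't equate drug with stress, or presume that it leaves S6K1's non-catalytic work alone. Before drug data could substitute, I'd need both treatments run together against matched controls, checking whether acetylated over total tubulin diverges as phospho-S6 falls. I'll try a sulforaphane titration first and fit any inhibitor curve separately.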